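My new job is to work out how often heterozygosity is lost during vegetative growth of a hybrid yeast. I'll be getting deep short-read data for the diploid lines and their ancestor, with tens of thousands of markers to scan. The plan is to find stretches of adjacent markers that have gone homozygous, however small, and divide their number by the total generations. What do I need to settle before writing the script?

I need to settle what counts as an event. In S288c/YJM789, spores back up tracts of ten or more SNPs but sometimes contradict calls in smaller ones, particularly pairs and triplets, even when the reads are deep and well aligned. Counting everything would put those shaky calls in my numerator. Ten seems a reasonable opening choice for our strain and caller, and I'll test it against tetrads or Sanger reads. It will cost me real small events, so I'll quote it with the rate. The script will count tracts of at least ten SNPs and file the others for confirmation.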